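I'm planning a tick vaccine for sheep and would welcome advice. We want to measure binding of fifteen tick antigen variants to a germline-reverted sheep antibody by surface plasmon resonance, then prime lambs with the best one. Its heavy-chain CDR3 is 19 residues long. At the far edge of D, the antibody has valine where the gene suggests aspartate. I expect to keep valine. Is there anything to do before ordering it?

Search deep repertoires from several tick-naive sheep with that position left as a wildcard. Each lamb makes its own junctions, so valine and aspartate could both be minority choices. A third residue is known to win in human 30-residue loops resembling antibody PG9, and the search will tell you whether your sheep loops behave similarly.

Restore the unambiguous D and J residues first. Your query should cover the D motif through the anchored loop end at the original spacing, tolerate germline or mature residues where D has mutated, and ignore the V-D junction. Start with 19-residue loops. If they are scarce, try including neighboring lengths that show similar preferences.

Give each clonotype one vote per animal and calculate each residue's share. Look for a winner found in multiple sheep and clonotypes that survives leaving out any animal. Treat slim margins or few votes as uncertain.

Order that version as a practical screening reagent, bearing in mind that it isn't proven to find better antigens. Its binders may miss other junctions, so test them on varied natural sheep precursors before immunizing lambs.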